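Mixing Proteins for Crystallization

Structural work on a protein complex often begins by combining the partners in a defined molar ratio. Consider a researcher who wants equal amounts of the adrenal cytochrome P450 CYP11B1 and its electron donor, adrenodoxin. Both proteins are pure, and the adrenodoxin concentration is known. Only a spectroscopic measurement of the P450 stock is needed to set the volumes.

The customary CO difference assay undercounts CYP11B1, because dithionite cannot reduce it all, even at substrate saturation. The mixture would thus contain surplus P450. Instead, supplement a substrate-free test portion with 5 mM Cymal-5 before adding dithionite and CO. Verify in absolute spectra that the 392 nm band gives way entirely to one at 448 nm, then apply 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Reduction can also be avoided altogether: saturate the ferric protein with substrate and divide A393 by 96 mM⁻¹ cm⁻¹ and the path length. Correct either result for dilution.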